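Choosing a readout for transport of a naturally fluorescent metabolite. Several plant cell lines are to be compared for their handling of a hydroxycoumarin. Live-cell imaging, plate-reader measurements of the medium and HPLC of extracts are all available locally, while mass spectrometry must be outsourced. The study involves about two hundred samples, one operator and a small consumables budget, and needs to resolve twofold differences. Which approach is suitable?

HPLC is the best main readout, ideally with fluorescence detection. Plant cells readily glucosylate hydroxycoumarins, changing their fluorescence, so separation is needed to distinguish transport from metabolism. It resolves twofold differences comfortably, and 200 injections take about three days with an autosampler. Allow extra for media and digests.

1. Run a pilot at 10 to 20 µM, sampling from 2 to 120 minutes, then choose an early time for uptake and a later one for metabolism.
2. Use four independent cultures per line at equal density, plus untreated and cell-free controls. Filter, rinse briefly in cold medium, weigh and extract in acidified 80% methanol, saving the incubation medium.
3. Use a C18 column with an acidified water/methanol gradient. For scopoletin, start near 345 nm excitation and 460 nm emission, or 325 and 455 nm for umbelliferone.
4. Treat some dried, redissolved extracts with β-glucosidase to identify glucosides. Unless negligible, quantify them throughout, using a glucoside standard or complete hydrolysis. Randomise the run order and inject a pooled extract every ten samples to track drift.
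5. Sum parent and glucosides in moles for both cells and medium, check recovery, and compare the fraction retained in cells. Parent alone can make export look like import, because it can rise while the larger glucoside pool falls.

The plate reader is better for dense time courses, provided it agrees with HPLC on a dozen medium samples. Read everything in the same buffer, because fluorescence depends strongly on pH. Imaging suits questions of location, such as vacuolar storage, but is harder to quantify. Outsource mass spectrometry only if an important peak remains unidentified.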